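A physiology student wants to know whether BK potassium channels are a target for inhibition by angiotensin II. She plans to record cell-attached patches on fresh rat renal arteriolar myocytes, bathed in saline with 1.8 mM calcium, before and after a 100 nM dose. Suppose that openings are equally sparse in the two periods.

Such traces come from calcium-activated channels that barely open in a resting cell. Their activity is measured as NPo, the number of channels multiplied by open probability.

**1. Would her traces rule out inhibition?**

No. In this preparation, angiotensin II by itself raises calcium and leaves NPo flat, even in patches depolarized with high potassium. The same dose lowers NPo by roughly nine tenths once the ionophore ionomycin is keeping calcium high.

**2. What should she record instead?**

She should take a baseline, put 1 µM ionomycin in the bath, and record the approximately tenfold higher activity. Leaving the ionophore in, she then adds 100 nM angiotensin II and calculates 1 − NPo(angiotensin II plus ionomycin)/NPo(ionomycin). Giving some cells vehicle at the matching moment separates inhibition from a decline with time.

**3. What may she claim?**

Ionomycin takes calcium beyond the hormone's own peak, which might create or enlarge the effect. She should therefore state her result as BK inhibition at high calcium.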